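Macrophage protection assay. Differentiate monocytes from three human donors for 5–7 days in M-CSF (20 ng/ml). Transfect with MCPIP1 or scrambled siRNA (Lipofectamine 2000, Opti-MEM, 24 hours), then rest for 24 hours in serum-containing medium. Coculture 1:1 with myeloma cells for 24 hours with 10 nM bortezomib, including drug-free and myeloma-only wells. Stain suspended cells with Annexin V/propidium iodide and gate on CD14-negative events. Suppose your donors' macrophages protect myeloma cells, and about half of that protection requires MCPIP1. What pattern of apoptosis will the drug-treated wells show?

Lipid transfection can kill some primary macrophages, and fewer macrophages would give less protection. However, the scrambled control receives the same reagent and recovery period, so only death specific to the MCPIP1 siRNA would distort the comparison, and it would need to be substantial to halve protection. MCPIP1 is a ribonuclease that chiefly restrains inflammatory transcripts, and macrophages can survive without it. A partial knockdown lasting about three days is unlikely to cause losses on that scale. Any macrophages that detach are largely excluded by the CD14 gate.

Bortezomib-treated wells will show the most apoptosis with myeloma cells alone, the least with scrambled-siRNA macrophages, and a level about midway with MCPIP1-siRNA macrophages. As a rough illustration, if 60% of myeloma cells are Annexin V-positive alone and 20% with control macrophages, expect about 40% after knockdown, or somewhat less if silencing is incomplete. Count both propidium iodide-negative and -positive Annexin V events, against the matching drug-free baseline. Absolute values will vary among donors, but the order should hold.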